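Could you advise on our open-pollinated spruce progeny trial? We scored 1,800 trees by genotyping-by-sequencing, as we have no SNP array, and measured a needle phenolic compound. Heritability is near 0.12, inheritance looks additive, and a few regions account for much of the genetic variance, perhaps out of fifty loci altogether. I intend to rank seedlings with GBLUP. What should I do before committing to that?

Put a tuned random forest beside it. However the genotypes were obtained, GBLUP assigns equal prior variance to all markers and gains almost nothing from having few causal loci. A forest can focus on markers near the large ones. Around fifty loci, that can be enough to win on a purely additive trait, and your modest trial and weak heritability work in its favour.

1. Simulate seedlings and parents from your own genotypes, including realistic missing calls, with 50, 100 and 5,000 loci at your heritability and trial size.
2. Tune the forest on one replicate, then set that replicate aside.
3. Fit both models to the same 20 fresh replicates and predict the offspring generation.
4. Correlate predictions with true breeding values. Report the mean forest-minus-GBLUP difference and its standard error for each locus count.

Locus count matters most, because the forest deteriorates as loci are added while GBLUP holds steady. Its lead may vanish by 100. That boundary comes from one livestock simulation design, and your marker coverage and linkage disequilibrium could shift it.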